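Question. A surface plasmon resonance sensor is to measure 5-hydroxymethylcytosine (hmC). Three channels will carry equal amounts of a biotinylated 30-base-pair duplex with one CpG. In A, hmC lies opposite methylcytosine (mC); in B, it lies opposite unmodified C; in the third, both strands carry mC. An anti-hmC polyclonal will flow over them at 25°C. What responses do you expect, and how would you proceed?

Model answer. The same target is being presented in two settings to a single binder. Binding may require more than the target's mere presence, so equal quantities need not give equal signals. Certain amyloid dyes, for example, light up plaques in one inherited prion disease but leave genuine cores dark in another, possibly because the filaments fold differently.

Counting bases predicts that A equals B, but either could resemble the dark cores. Which one cannot be deduced. Empirically, one polyclonal binds hmC/mC and hmC/hmC in gel shifts, but hmC/C and mC/mC barely at all. Thus mC, poorly bound itself, somehow promotes recognition of hmC opposite it, and extra antibody does not close the gap.

I would tentatively expect a strong A, a weak B and a nearly blank third channel. That blank would suggest excellent specificity, while a calibration based on A would underreport B.

Since the evidence concerns one antibody and another instrument, I would add matched hmC/hmC and C/C duplexes, use single-stranded hmC DNA as a positive control, and titrate, comparing A directly with B. If they differ, total hmC should be measured on fully denatured samples against single-stranded standards.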